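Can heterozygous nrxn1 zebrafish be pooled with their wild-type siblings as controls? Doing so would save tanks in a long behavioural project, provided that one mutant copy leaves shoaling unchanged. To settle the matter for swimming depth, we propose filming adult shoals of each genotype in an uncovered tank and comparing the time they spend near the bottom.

Record both genotypes enclosed as well as exposed, and score all three depth zones before pooling anything. The need follows from how a depth score arises.

Each video gives a shoal's occupancy of a zone, which reflects genotype and setting together. Write the wild-type mean as W(s) and the heterozygote mean as W(s) + D(s), where s is the setting. Open filming estimates only D(exposed). Yet enclosure brings out surface-dwelling in nrxn1 mutants, which may process their surroundings abnormally, and it diminishes bottom-dwelling in nrxn2 mutants. D(enclosed) must therefore be measured for heterozygotes too. W shows no evident change between settings, so watching controls cannot substitute for this.

Next, top, middle and bottom occupancy sum to one. Fish can move from middle to top without altering the bottom score, so each third needs counting.

Finally, tankmates influence each other, making the shoal the replicate. Start with four fresh shoals per genotype per setting, holding tank and water depth fixed. Estimate both gaps and D(enclosed) − D(exposed). Pool the heterozygotes as depth controls only if the confidence intervals exclude a meaningful gap in both settings.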